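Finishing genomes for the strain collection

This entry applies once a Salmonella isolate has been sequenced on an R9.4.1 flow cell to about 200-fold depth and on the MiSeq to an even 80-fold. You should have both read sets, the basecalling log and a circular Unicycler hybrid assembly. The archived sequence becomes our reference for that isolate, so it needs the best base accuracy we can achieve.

1. Apply medaka once, with the model matching the logged basecaller, however good the assembly looks. Long reads can correct repeats that short reads cannot resolve.
2. Continue even though errors jump from tens to thousands. Most new ones are easily removed homopolymer indels.
3. Apply four NextPolish rounds with the MiSeq reads. This undoes the damage and should leave about half a dozen errors, against several dozen if you skip step 1.
4. Assess and archive only the NextPolish output, because intermediate accuracy is a poor guide to final accuracy.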